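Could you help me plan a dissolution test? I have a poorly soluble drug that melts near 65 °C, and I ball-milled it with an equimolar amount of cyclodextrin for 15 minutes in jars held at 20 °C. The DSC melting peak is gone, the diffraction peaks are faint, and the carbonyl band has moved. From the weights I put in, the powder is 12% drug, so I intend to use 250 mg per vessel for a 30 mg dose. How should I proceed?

Measure how much intact drug the powder contains before you weigh any doses. Ball impacts create local heat and shear that jar cooling cannot eliminate, and a fragile, low-melting drug can lose a third or more of its content. Depleted powder can give all three signals you describe.

1. Extract several fresh portions and assay them by HPLC. Include an unmilled mixture to check the extraction.
2. Divide intact drug mass by powder mass to obtain measured loading. Divide that by 0.12 for recovery, allowing for moisture changes.
3. If recovery is low, extract for longer and assay rinses of the jars and balls.
4. Weigh 30 mg divided by measured loading into each vessel. Otherwise, missing drug will look like incomplete dissolution.
5. Afterward, confirm that dissolved and undissolved drug add up to the assayed dose.

If the loss is substantial, compare spray-dried and freeze-dried batches by recovery, since extra powder also brings extra cyclodextrin and any degradation products. Evidence for large milling losses is narrow, and your 250 mg is fine if the assay supports it.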